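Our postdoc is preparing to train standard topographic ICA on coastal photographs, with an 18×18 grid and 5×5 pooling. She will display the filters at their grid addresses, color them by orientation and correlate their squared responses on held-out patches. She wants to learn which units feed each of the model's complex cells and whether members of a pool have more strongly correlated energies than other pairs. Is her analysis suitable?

Yes. The familiar difficulty with this model arises when its grid domains are presented as resembling V1, since they break up when units are drawn at their receptive-field centers. Her question concerns pool membership and shared energy. Pools are defined by grid neighborhoods, so the grid is the proper place to study them, however the orientations fall across the image.

She should apply the training preprocessing to the held-out patches, compute each filter's responses, square them and correlate those energies for every pair of units. She can then plot correlation against grid distance, allowing for wraparound if the grid is toroidal, and compare pairs that share a pool with pairs that don't. Showing the 25 filters of each pool together will reveal how their orientations, frequencies and phases relate. Randomly reassigning units to grid addresses supplies a baseline for arbitrary pools.

Her conclusions will describe how the model groups its units, and these measurements bear directly on that. I recommend running the analysis as proposed.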